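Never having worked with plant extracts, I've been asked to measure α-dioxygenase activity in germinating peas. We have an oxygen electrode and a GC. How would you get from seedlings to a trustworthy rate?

I'd measure pentadecanal formation from palmitic acid by GC, with the electrode as a cross-check. Peas are rich in lipoxygenase, so a saturated substrate is essential.

Germinate seeds for three to four days. Grind 2 g in liquid nitrogen and extract on ice with 10 mL of 100 mM Tris-HCl, pH 7.4, containing 0.1% Triton X-100 and 2% PVPP. Phosphate, PIPES, HEPES and MOPS can inhibit some α-dioxygenases, so compare them with Tris at the same pH before using them for pea. Filter, spin at 10,000 g for 15 minutes, and desalt to remove NAD, which lets aldehyde dehydrogenase consume your product. Assay that day, including the pellet initially, because activity can be membrane-associated.

Incubate 50 to 200 µL of extract in 1 mL of buffer with 200 µM palmitate, added from ethanol, at 25 °C, keeping Triton constant. Acidify separate glass tubes at 0, 2, 5, 10 and 20 minutes, add an internal standard and extract with hexane. Calibrate with authentic pentadecanal and check recovery by spiking extract. Methylate and silylate one sample to look for 2-hydroxypalmitate, and count it too if substantial.

On the electrode, record the background before adding palmitate and subtract it, expecting roughly one oxygen per product.

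Trust the rate when it is linear with time, doubles with twice the extract, and clearly exceeds boiled and no-substrate controls. Report nmol/min/mg protein from three independent batches, using a detergent-compatible protein assay.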